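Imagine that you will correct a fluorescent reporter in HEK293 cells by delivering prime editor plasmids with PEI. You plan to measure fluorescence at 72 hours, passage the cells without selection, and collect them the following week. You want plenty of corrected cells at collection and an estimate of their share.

1. Will the early percentage hold?

No. It falls considerably, especially after PEI. Although the correction is permanent and recovered cells grow normally, their neighbors get ahead, likely through delivery toxicity.

2. What could replace transient delivery?

Integrate the guide and a selectable editor with piggyBac, and maintain selection for weeks. Drive the editor with CAG instead of CMV. If editing remains poor, examine expression before changing guides.

3. How should you run the transient version?

Reduce the loss with a gentler reagent, such as FuGENE 6, and measure replicates again on collection day. Report that value.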